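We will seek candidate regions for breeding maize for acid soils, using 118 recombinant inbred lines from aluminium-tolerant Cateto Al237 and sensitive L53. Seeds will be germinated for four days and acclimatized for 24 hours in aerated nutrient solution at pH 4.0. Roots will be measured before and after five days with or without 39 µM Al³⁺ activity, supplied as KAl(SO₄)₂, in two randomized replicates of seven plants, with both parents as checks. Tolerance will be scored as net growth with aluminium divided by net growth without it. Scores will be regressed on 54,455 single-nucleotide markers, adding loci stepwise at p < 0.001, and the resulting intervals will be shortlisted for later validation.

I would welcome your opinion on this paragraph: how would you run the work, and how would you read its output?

Let's write the score on the board: growth with aluminium over growth without it. Could we end up mapping vigour? If one line grows 100 mm and another 50 mm, and aluminium halves both, each scores 0.5. Proportional differences cancel, and subtracting initial length removes the head start. Vigour would need a strong, disproportionate effect to rival the segregation expected from these contrasting parents. Very slow controls can make ratios noisy, so we inspect those and map control growth alongside, but the ratio is a sound score.

Next we consider the threshold. Our 54,455 markers are tightly linked in 118 lines, amounting to roughly several hundred to a thousand independent tests. At p < 0.001 we might admit around one false locus, and stepwise selection will inflate effect sizes. That is tolerable for a shortlist awaiting validation, and permutations can identify the strongest entries.

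We would run the work as written, keeping both treatments aerated at pH 4.0 and calculating the salt addition for the actual nutrient recipe, since 39 µM activity requires considerably more total aluminium. We would check that Al237 clearly outperforms L53 in each replicate, then map line means.

We should expect a few broad intervals of moderate or large effect, mostly with Cateto contributing the tolerant allele, while small loci will be missed. We can read them as legitimate candidates for seedling aluminium tolerance, rank them by support and consistency, and take the best into validation on acid soil.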